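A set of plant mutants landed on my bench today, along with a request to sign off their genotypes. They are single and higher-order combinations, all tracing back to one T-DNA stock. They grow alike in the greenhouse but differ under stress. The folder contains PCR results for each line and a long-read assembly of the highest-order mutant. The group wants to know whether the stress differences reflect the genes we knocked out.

The natural first move is to inspect that assembly and pass the whole family, since DNA beside an insertion rarely recombines away. But linkage is no help if the starting stock already held several structures. Different parents could have passed on different versions, with identical PCR bands and no greenhouse symptoms.

I therefore need long reads and a separate locus assembly for each line, from the generation that was stressed. A duplication could exceed my read length, so I will also scan several hundred kilobases either side, dividing each window's coverage by the genome-wide median. In these diploids, 1 is ordinary, 1.5 suggests a duplication on one homologue, and 2 suggests both. Split reads will show its boundaries and direction.

Should anything turn up, I will type individuals from every line and the original stock, then check cosegregation with the stress response. I also want the key combination remade with another allele of the shared gene. For now, my sign-off on the unsequenced lines will say that they are homozygous, with flanking structure undetermined.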